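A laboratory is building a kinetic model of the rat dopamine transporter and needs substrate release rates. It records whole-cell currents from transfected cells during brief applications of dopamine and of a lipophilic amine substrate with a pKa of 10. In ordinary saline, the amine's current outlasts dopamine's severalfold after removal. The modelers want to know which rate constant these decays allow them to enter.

Passive entry scales with the neutral concentration, C/(1 + 10^(pKa − pH)). Here that is about C/400 at pH 7.4 and C/32,000 at pH 5.5. Internal amine inhibits transport and later supplies outward leakage, so record both substrates at pH 5.5 from the beginning.

Now suppose transporters finish a cycle at rate k, then rebind escaped amine with probability p. Activity decays at roughly k(1 − p), so buffer washout underestimates k. Acid shrinks the reservoir, but p can remain large for a potent substrate.

With a competing blocker, p ≈ a/(a + b), where a and b are the capture rates for amine and blocker. Making b dominant drives p toward zero. Hence, switch from five to ten times Km directly into saturating blocker within 100 ms, and fit one exponential. The whole difference from dopamine may disappear.

Since k includes the return step, enter it only as a lower limit on release.

This reasoning comes from serotonin transporters, where laboratories' results are mixed. Verify that dopamine currents withstand acidification and that additional blocker leaves k unchanged.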